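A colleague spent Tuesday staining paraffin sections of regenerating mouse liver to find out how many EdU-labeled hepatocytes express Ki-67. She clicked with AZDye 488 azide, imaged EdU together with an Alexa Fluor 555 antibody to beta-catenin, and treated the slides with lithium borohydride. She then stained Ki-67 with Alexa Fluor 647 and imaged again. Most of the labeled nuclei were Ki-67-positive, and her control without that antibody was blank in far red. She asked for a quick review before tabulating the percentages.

Go ahead and report double-positive nuclei as a share of all EdU-positive hepatocyte nuclei for each mouse. High overlap is suspect when a marker is imaged after the click in the same channel as AZDye 488, because the clicked dye survives borohydride and masquerades as the new stain. Here, Ki-67 was read in far red, well away from EdU, in a channel that had held no earlier stain. Whatever green signal remains does not enter that measurement, as the blank control confirms. The slides need no restaining.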